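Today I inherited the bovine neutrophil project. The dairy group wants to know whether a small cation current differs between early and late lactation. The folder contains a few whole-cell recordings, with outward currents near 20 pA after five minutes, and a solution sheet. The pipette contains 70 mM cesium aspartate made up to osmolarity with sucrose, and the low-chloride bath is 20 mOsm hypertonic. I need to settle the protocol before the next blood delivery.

I cannot yet call that outward current cationic. In mouse and human neutrophils, dialysis activates LRRC8A-dependent anion current even while cells shrink. Gluconate carries it at around a sixth of chloride's permeability, and I have no grounds to trust aspartate more. I need either to prevent activation or to block the channel.

I will try amphotericin perforated patch first, since it should leave the anion current essentially absent. I must watch for spontaneous NADPH oxidase activity, and I lose the ability to deliver chelators or messengers.

If I need conventional access, the key change is having 100 µM NPPB in the bath from start to finish. I will test it against our cation current in perforated cells before committing. My fallback is 10–20 µM DCPIB, tested likewise. Tamoxifen is out because it is slow and eventually causes large leaks.

The sucrose must also go, as low internal ionic strength can multiply the anion current severalfold. I will use gluconate for most of the anion on both sides and bring the pipette to about 150 mM ionic strength. I calculate that as ½Σcz², summing concentration times squared charge over all ions.

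For proton current I will add 100 µM free Zn²⁺, which will not remove anion current. Gluconate binds zinc and calcium, so both totals need raising.

Next I will watch pilot cells from break-in to the final time point. My warning signs are an outwardly rectifying component that builds over minutes, activates instantly, has no tails and sags above about +90 mV. A lack of sag will not reassure me, nor will losing inward current in NMDG.

Last, I will swap bath gluconate for chloride, holding free divalents steady and correcting junction potentials. More outward current means my block is incomplete. Cattle may differ, and the case for NPPB in gluconate is only qualitative, so I will run this with and without blocker to see whether the residue matters beside our signal.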